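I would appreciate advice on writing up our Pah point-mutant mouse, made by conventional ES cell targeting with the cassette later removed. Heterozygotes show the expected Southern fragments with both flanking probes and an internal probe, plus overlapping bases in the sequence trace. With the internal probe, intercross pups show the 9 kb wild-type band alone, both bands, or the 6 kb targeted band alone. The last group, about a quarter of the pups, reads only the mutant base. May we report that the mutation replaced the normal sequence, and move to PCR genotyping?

Patterns like yours arise because each chromosome contributes a fragment whose length is set by the restriction sites around the probe. Targeting changes that length, and an intercross sorts the two versions into three genotypes in roughly 1:2:1 proportions.

Such blots can mislead when only heterozygotes have been examined. A long tandem duplication can leave a normal copy on the targeted chromosome, hidden behind the normal band from the other chromosome. In that case, though, every pup would show a 9 kb band and the normal base, including homozygotes. You have pups with only the 6 kb band and only the mutant base. That excludes a retained normal copy, so you may report replacement, with no need for dosage assays, a null cross or genome sequencing.

Proceed in the usual way.

1. Draw the normal and targeted alleles, marking the homology arms, restriction sites, probes and predicted fragment lengths.
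2. Show the flanking-probe blots as evidence of correct recombination on each side, and the internal-probe blot with all three genotypes side by side.
3. Include a sequence trace for each genotype, and tabulate the pup counts against Mendelian expectation.
4. Design a genotyping PCR across the site left by cassette removal, or use an allele-specific assay for the mutation. Confirm it on DNA you have already typed by blotting.
5. Include all three genotypes and a no-template control in routine runs, and begin phenotyping with littermate controls.

For the paper, you could write: "Southern blotting and sequencing confirmed replacement of the normal sequence, with neither the wild-type fragment nor the wild-type base detected in homozygotes."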